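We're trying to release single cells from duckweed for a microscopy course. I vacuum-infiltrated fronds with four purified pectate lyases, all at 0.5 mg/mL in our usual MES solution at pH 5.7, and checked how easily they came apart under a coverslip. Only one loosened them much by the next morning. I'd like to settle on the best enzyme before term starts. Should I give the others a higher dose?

Most people would add more protein, but that leaves the contest tilted toward whichever enzyme suits pH 5.7. An alkaline lyase may barely function there. Instead, locate each one's optimum by watching it cleave polygalacturonate, with calcium, at 235 nm from pH 3.8 through 10. Dialyze them separately into their preferred buffers and repeat at equal doses. Judge each against fronds given only its final dialysate, which might be harmful itself. Support for this in tissue is modest, so include your MES versions to see whether the winner changes.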